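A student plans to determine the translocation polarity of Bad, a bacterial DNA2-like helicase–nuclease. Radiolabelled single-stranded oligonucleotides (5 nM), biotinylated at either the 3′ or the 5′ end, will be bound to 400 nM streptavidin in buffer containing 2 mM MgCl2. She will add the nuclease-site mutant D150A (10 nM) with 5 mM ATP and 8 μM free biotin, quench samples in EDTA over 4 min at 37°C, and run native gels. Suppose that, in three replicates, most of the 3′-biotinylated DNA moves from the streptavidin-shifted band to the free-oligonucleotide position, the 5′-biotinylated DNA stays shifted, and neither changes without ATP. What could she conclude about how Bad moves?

The assay relies on a motor loading onto single-stranded DNA and pushing streptavidin off the end towards which it travels. A block at the other end is left behind. Her 8 µM free biotin is a fivefold excess over the binding sites even if the 400 nM refers to streptavidin tetramers, and a 1,600-fold excess over DNA, so displaced streptavidin should be trapped effectively.

The main alternative I would consider is residual nuclease activity in D150A. Clipping a few nucleotides from the biotinylated end would release labelled DNA that might run like intact oligonucleotide on a native gel. To explain this result, though, an enzyme with a disabled nuclease site would have to cut most of the DNA within four minutes, only with ATP, and give a nearly full-length product from just one substrate. Adding 5 mM ATP to 2 mM MgCl2 also lowers free magnesium, which should disfavour ordinary nuclease activity, including that of a contaminant, relative to the unchanged no-ATP reactions. ATP-dependent clipping is not strictly excluded, and a denaturing gel would reveal it, but it is a much less likely explanation than displacement.

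Spontaneous loss of streptavidin is no better as an explanation. It is slow on this timescale, and both complexes remain intact without ATP.

She could reasonably conclude that Bad is an ATP-dependent motor that translocates along single-stranded DNA in the 5′ to 3′ direction, with enough force to displace streptavidin from the 3′ end. She should state that this was measured with D150A, although there is no reason to expect a nuclease-site substitution to reverse the motor's polarity.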